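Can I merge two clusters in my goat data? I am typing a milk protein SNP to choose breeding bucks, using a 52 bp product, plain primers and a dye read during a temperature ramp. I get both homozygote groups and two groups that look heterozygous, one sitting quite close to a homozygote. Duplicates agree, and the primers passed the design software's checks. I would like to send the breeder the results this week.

Hold those calls, because merging could hide a fault that turns other heterozygotes into apparent homozygotes.

Your primers cover most of the product, so a neighbouring variant would probably sit beneath one. People often excuse the 5' end because extension still works. However, weaker binding to the original chromosome can delay that allele, and it never catches up. With a fraction p of the favoured allele, the expected heteroduplex fraction is 2p(1-p). At 90:10, that is 18% instead of 50%, so the curve approaches the matched allele's homozygote.

Since your duplicates agree, go straight to sequencing. Amplify around 500 bp centred on the SNP with external primers, using one goat from each heterozygous cluster and one homozygote. Read both primer sites end to end. Don't submit the 52 bp product, where primer sequence has replaced the goat's.

Evidence for 5' effects is sparse, so this check matters. If a site varies, abandon this assay and either type the bucks by sequencing or validate a repositioned primer. Sequence apparently homozygous bucks too, as complete dropout looks entirely normal.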